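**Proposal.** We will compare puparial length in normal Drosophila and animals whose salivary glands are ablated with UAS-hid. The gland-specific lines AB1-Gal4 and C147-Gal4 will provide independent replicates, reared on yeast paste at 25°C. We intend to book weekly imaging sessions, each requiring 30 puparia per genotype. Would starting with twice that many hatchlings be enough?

**Review.** The schedule assumes that a designation of "specific" excludes everything else. Such designations often rest on a narrow survey, and whatever it missed gets treated as the target. Microbiologists see this when bacteria already living in a mouse match an inoculated strain at the seven genes used for typing, and are credited to the inoculum.

Here, any overlooked tissue would be killed with the glands. Both proposed drivers, like T155 and 34B, produce no surviving larvae with hid, probably for that reason. Doubling the hatchlings would leave the sessions empty, and agreement between the lines would falsely suggest that glands are indispensable.

Please substitute GawB-derived hsp70-Gal4, whose activity without heat shock ablates the glands and allows pupariation. Specify 25°C, handling below 30°C, and fresh yeast paste kept moist. Before booking, verify gland loss and measure the fraction pupariating in a pilot. Divide 30 by its lower confidence limit to obtain the minimum number of hatchlings per session.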